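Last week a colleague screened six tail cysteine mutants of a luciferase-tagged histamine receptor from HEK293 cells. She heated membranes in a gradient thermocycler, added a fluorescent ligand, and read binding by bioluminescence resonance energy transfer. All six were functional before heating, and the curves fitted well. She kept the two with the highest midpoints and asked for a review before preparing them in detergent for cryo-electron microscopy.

Melting midpoints from membranes can change order after purification, whichever instrument reads them. Her winners might lack a palmitate needed in detergent, and her rejects might purify nearly as stable as wild type. She should purify all six alongside wild type into the same final buffer, heat them, and rank by specific binding retained relative to unheated samples. She should also identify and preserve acylated cysteines, using tandem mass spectrometry without reduction or alkylation to detect the 238.23 Da addition. The precedent is narrow, but this will show whether her shortlist holds.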